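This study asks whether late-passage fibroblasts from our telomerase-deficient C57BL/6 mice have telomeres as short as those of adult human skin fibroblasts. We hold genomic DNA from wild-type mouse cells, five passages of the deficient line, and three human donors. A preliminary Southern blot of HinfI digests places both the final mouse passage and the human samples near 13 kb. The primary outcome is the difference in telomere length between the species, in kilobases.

We will compare repeat lengths after removing subtelomeric DNA. This contributes roughly 10 kb to mouse HinfI fragments but only a few kilobases to human ones, so matching smears can conceal much shorter mouse telomeres.

All six mouse samples will be quantified fluorometrically after digestion and loaded equally on one pulsed-field gel. Shorter samples will also run on a constant-field 0.7% gel to capture fragments below about 5 kb. After denaturation and telomeric hybridization, background-subtracted intensities ODᵢ at lengths Lᵢ will give total signal, I = ΣODᵢ, and mean length, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

We will fit M = S + kI within each gel, checking linearity and agreement between intercepts. Because signal scales with repeat content, S estimates the nontelomeric length. We will report M − S, its uncertainty, and raw M. Human repeat lengths will be obtained by sequencing.

Quantitative FISH of both species on one slide will check the resulting ratio. If M − S is comparable to its uncertainty, we will measure that passage by nanopore sequencing.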